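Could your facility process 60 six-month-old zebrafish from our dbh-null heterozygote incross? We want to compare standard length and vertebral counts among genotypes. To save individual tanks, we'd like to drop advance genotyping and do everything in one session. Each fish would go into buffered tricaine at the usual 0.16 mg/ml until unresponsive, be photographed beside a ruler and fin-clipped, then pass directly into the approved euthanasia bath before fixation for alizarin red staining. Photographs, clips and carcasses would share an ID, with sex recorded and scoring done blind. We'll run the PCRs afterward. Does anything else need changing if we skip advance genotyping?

Without advance genotyping, the nulls will go through the same handling as their siblings with nobody knowing which they are. Fish lacking dbh cannot make norepinephrine normally, so they may go under faster or recover poorly from an anesthetic dose that the others tolerate. That could matter for survival fin-clipping, where selective deaths would remove the fish you most want. Here, no fish has to recover. Each goes directly to euthanasia, and a deeper plane of anesthesia for a few minutes will change neither its standard length nor its number of vertebrae.

The genotypes might also differ in pigmentation or muscle tone under tricaine. Neither should move the snout or the base of the tail appreciably in a fish lying flat, and the vertebrae will be scored blind in stained specimens. An ordinary caudal clip takes fin tissue beyond the skeleton you are counting, and it comes after the photograph. It also comes before fixation, so the PCR gets unfixed DNA, with the shared ID linking each result to its fish.

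What you do give up is the chance to choose group sizes. Sixty fish should yield about 15 wild types, 30 heterozygotes and 15 nulls, with chance commonly shifting each homozygous group by three or four. There is a risk of fewer nulls if they survive less well to six months, in which case your comparison describes the survivors. Genotyping these same 60 adults beforehand would not restore any missing fish, however, and you will see the ratio once the PCRs are done.

Length also responds to sex and rearing density. You are recording sex, so an uneven split can be handled in the analysis, and leaving siblings mixed until the day avoids introducing housing differences among genotypes. Vertebral number is established early in development and will be indifferent to the change in schedule.

Skipping advance genotyping requires no other changes. All 60 can be processed in one session as you describe, with the PCRs afterward.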